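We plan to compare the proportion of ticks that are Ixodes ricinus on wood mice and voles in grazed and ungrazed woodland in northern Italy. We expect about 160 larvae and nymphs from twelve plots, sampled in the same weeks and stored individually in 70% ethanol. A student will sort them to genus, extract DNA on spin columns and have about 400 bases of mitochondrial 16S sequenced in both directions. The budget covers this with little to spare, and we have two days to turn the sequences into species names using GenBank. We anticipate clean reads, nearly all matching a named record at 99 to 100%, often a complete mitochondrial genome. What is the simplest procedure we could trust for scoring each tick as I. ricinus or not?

Can I simply take the name on the top BLAST hit? That requires both the read and the record's label to be right.

Could the read come from something other than the tick? Rodent blood and bacteria enter the extract, but tick primers and clean reads matching ticks dispose of those. Individual storage limits carryover, and reading both strands catches miscalls.

Are 400 bases enough? For the likely alternatives on these hosts, especially I. trianguliceps and I. acuminatus, they are.

Does a 99 to 100% match establish the name, then? It shows that the depositor had much the same sequence, but the name is still their identification. Immature Ixodes are easily confused, and sequencing a whole mitochondrial genome does nothing to correct that. I see a risk that one mislabelled record could top the list for every tick sharing a common haplotype. If that species varies with host or grazing, the error would look like ecology.

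What about hits named I. inopinatus? This marker does not reliably separate it from I. ricinus, so scoring those as negative could remove true I. ricinus. I would count them together and state that definition.

Can I avoid depending on single labels within two days and at no cost? Yes, because identical sequences need only one decision.

So what would I do? I would collapse the trimmed consensus reads into haplotypes and build one neighbour-joining tree with a few references for each regional Ixodes species, plus I. inopinatus, chosen from independent submitters and preferably from morphologically identified adults. Haplotypes within the ricinus and inopinatus cluster score as I. ricinus, other clusters and genera score as not, and any ambiguous placement stays unresolved. I expect most calls to agree with BLAST, and am confident that nearly every tick will fall clearly on one side.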